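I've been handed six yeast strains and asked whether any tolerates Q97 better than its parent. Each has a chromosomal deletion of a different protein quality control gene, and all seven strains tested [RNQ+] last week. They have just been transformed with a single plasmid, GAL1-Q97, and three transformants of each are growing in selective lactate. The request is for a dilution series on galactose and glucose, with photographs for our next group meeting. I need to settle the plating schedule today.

Is there any reason not to spot straight from lactate? I would worry if a protective gene were being switched on by galactose along with Q97. Aggregation takes only hours, so such a suppressor can arrive too late and give just a sprinkling of colonies. That arrangement calls for an overnight galactose preculture and for counting the stray colonies against empty vector.

My modifiers are deletions, though. Each gene product has been missing for many generations, and Q97 is the only construct that galactose induces. Whatever protection a deletion offers has no induction delay to overcome. I'll do the ordinary drop test.

Today I'll bring the cultures to the same density, make tenfold dilutions and spot them on selective galactose and glucose, with the parent on every plate. Glucose will reveal loading errors and general growth defects. I'll call a strain more tolerant if its independent transformants consistently outgrow the parent on galactose, and then check that it still expresses Q97. An odd colony appearing no more often than in the parent counts as background.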